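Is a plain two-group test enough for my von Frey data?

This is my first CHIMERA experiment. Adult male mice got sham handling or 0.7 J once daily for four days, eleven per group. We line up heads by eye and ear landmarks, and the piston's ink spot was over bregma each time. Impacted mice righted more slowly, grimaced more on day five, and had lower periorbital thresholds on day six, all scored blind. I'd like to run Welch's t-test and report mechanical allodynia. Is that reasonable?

Yes, it is. The time to worry with this model is when someone assumes allodynia from energy, hit count and righting delay while the contact point is unknown or too far forward. Moving about 5 mm ahead of bregma can preserve the righting delay and lose the threshold drop. Your spots were over bregma, and you measured sensitivity directly, so carry on.

Use one threshold per mouse and plot all the points. If the distributions are reasonably well behaved, calculate t = (injured mean − sham mean)/√(s₁²/11 + s₂²/11), where s₁ and s₂ are the group standard deviations, and use Welch's degrees of freedom. Give the difference in grams with its 95% confidence interval. Strongly skewed thresholds are often better analyzed as logarithms.

If the interval lies below zero, report periorbital mechanical allodynia in males six days after injury. Present grimace as supporting evidence of spontaneous pain and righting as a measure of lost consciousness. Include your landmarks and ink check in the methods so others can reproduce the setup.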